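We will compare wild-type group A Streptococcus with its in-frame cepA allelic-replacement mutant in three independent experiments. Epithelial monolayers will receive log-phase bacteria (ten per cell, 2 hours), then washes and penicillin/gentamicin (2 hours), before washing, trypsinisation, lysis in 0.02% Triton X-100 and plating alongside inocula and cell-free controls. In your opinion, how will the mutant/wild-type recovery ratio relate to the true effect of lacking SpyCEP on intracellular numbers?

I first wonder whether the mutant differs in anything besides SpyCEP. An in-frame replacement makes polar effects unlikely. A secondary mutation in covRS could alter capsule and invasion substantially, but nothing here suggests one, and complementation would confirm the attribution.

Next I follow the bacteria through the handling, looking for something that treats the strains unequally. Washing removes loose bacteria, so any adherence difference carries through, but that is part of how SpyCEP could affect intracellular numbers. Penicillin and gentamicin can enter cells to a limited extent, yet over two hours any intracellular killing should be modest and shared. The later washes limit antibiotic carry-over, and the cell-free controls would expose extracellular survivors, including those stuck to plastic. Trypsin strips surface proteins, but invasion is over by then and streptococci remain viable. Triton could injure bacterial membranes, but 0.02% is a mild exposure that this organism ordinarily tolerates. To fake a twofold effect, it would have to halve one strain's relative recovery, and I see no reason why losing a wall-anchored chemokine protease would do that.

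Finally, plating counts chains rather than individual cocci. A substantial bias would require the strains to differ markedly in chaining or fragmentation. With both in log phase, handled identically and referred to their plated inocula, I expect little distortion.

I therefore expect the inoculum-corrected mutant/wild-type ratio to track the true effect in both direction and approximate size. It measures viable intracellular bacteria at four hours, combining attachment, entry and early survival.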